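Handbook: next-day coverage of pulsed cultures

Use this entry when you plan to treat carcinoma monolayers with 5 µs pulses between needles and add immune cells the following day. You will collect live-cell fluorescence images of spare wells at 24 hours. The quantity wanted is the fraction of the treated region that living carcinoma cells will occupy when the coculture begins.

1. Confirm the endpoint. Lethal thresholds normally call for staining at 2–4 hours, because lesions can shrink afterward, though labs differ and that needs checking locally. Your endpoint is next-day coverage, so any shrinkage belongs in the answer.
2. Label live cells with calcein-AM at 24 hours, since that is when the coculture starts.
3. Image equal regions in pulsed and unpulsed wells, so ordinary gaps in the monolayer have a reference.
4. Divide live-cell area by region area to make wells comparable, and report that fraction as 24-hour coverage.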